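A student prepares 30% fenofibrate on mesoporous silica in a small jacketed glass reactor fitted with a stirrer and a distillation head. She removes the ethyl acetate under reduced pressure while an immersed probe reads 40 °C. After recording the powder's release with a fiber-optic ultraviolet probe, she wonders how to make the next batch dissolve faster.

A release curve reflects how the drug solidified, and that depends on the liquid's temperature as the solvent left.

**1. Why might her powder release slowly?**

At 40 °C the solution probably saturates early, allowing some fenofibrate to crystallize before adsorption. Hotter solvent keeps it dissolved longer. She should raise the temperature before trying another solvent, which can matter less, or sacrificing drug content.

**2. Would turning up the jacket be enough?**

No. At the same pressure, the liquid would simply boil faster. She should vent the receiver and distill at atmospheric pressure, with the slurry near 77 °C. Only when free liquid has disappeared should she apply vacuum, holding below 10 mbar for 30 minutes and then checking residual solvent.

**3. How can she tell whether it helped?**

The benefit is unconfirmed in stirred reactors, so she should compare both batches by diffraction, calorimetry and two-hour non-sink dissolution. She can calculate f2 = 50 log10[100/√(1 + D)], where D is the mean squared difference in percent released across time points. A value below 50 indicates different profiles.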